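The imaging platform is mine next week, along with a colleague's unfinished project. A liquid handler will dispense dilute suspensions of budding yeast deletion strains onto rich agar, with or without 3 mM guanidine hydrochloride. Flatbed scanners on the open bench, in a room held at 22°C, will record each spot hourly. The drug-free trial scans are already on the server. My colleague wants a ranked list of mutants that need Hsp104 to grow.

The scanners' location matters most here. Wild type hardly notices 3 mM guanidine at 30°C, but in that room it may barely grow, especially from dilute drops. Ranking by growth lost on drug could make almost everything a hit.

I'll ask whether the plates can be kept at 30°C. Failing that, I'll run wild type and several mutants on the scanners at 0, 0.5, 1, 2 and 3 mM, using dilutions that include the robot's real inoculum. Matching wild-type plates at 30°C will check the agar. Extended scanning should separate late growth from none. I want the highest dose that still yields individual colonies reliably, and I'll verify that it cures a prion reporter there. Only a few strains have been examined, qualitatively, so I can't borrow a cutoff.

At a fixed time, my score will be (mutant with drug / mutant without) divided by (wild type with drug / wild type without). If treated wild type is near background, I must reduce the dose before ranking. I'll label a hit Hsp104-dependent only if deleting HSP104 reproduces its defect without guanidine.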